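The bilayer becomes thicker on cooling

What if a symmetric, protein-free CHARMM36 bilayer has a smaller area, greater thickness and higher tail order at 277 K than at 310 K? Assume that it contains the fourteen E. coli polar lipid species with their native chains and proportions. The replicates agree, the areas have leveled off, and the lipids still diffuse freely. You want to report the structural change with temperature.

This is the normal response of a fluid bilayer to cooling. Artificial extra order can arise when the extract is cut down to a few lipids with its dominant chains. Results on that vary by laboratory, so those models are checked against the full mixture. Your bilayer already is the full mixture, so it needs no additional comparison or chain substitution. Average area, thickness and tail order over the equilibrated part of each run, take uncertainties from the replicates, and report the differences as the model's temperature response.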